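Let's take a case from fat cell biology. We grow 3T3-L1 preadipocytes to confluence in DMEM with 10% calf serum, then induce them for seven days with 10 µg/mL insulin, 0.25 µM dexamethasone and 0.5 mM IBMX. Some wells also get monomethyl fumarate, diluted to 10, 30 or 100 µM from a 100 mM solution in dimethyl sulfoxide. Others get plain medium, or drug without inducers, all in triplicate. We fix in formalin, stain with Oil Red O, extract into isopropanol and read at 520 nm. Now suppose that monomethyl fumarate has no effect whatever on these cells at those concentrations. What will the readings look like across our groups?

Oil Red O dissolves in neutral lipid, so our absorbance tracks how much fat the cells have stored. Induced cells should accumulate droplets over the week, while uninduced cells remain largely fibroblast-like and retain little dye.

The drug wells also receive dimethyl sulfoxide, which could lower staining if there were enough to harm the cells. Our highest dose, however, is a 1,000-fold dilution of the stock, giving 0.1% solvent, and the others give 0.03% and 0.01%. These cells routinely tolerate such amounts, with trouble expected nearer 1% and above, so the solvent should make no appreciable difference.

We therefore expect two sets of readings. Plain medium and drug without inducers will give similarly low absorbances. Inducers alone and inducers with 10, 30 or 100 µM monomethyl fumarate will all give high absorbances, probably several times the uninduced value, matching one another within the scatter of the triplicates and showing no trend with dose.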